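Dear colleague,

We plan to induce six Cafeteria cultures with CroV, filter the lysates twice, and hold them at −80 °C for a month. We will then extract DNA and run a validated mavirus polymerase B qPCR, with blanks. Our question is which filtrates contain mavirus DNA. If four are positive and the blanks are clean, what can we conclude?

Reply

Your samples will be frozen before testing, and that can destroy a delicate activity while leaving the material in place. Free mavirus-like particles reportedly stop being infectious after freezing, which is why living stocks are archived as integrated genomes in cloned, cryopreserved cells and recovered with CroV.

For such damage to mislead you, however, the measurement would have to depend on particles still working. Yours depends only on their DNA. Extraction breaks them open anyway, and a month at −80 °C preserves the target whether or not they could still enter a cell.

Freeze the filtrates and run the assay as planned. With that result, report mavirus DNA as present in four filtrates and undetected in the other two.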